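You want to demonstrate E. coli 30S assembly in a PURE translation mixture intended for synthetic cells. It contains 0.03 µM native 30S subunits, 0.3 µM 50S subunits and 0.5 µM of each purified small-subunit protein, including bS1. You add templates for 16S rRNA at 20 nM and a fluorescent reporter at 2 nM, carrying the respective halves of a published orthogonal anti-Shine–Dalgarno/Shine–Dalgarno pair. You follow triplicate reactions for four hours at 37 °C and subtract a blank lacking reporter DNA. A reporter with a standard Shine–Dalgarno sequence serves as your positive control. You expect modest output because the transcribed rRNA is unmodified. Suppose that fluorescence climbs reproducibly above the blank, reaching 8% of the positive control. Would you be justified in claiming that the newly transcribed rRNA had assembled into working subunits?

My signal rises reproducibly above a blank lacking reporter DNA, so I am comfortable that reporter protein is being made. That blank accounts for fluorescence from the mixture itself, including any drift over four hours. The claim, though, depends on which small subunits made the protein, and my tubes contain native ones that work from the first minute.

Could those native subunits read the orthogonal message? Changing the Shine–Dalgarno sequence makes their initiation less efficient, but pairing with that sequence is not an absolute requirement. Protein bS1 helps recruit messages without it, and an accessible start codon can support some translation. The pair being published gives me reason to expect discrimination, but it does not tell me how much in this mixture. Results differ between labs, with some seeing appreciable leakage and others detecting none. In a cell, thousands of other messages compete for native ribosomes. Here, the reporter is the only message on offer.

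The native subunits are dilute at 0.03 µM, but I cannot dismiss them on that ground, because the same concentration drives my positive control. They also have a tenfold excess of 50S partners. If they read the orthogonal reporter at about a twelfth of the standard rate, they could supply my entire signal with no assembly at all. An even lower rate might do if the positive control exhausts its resources early.

Real assembly remains plausible, since all the proteins are supplied and unmodified 16S rRNA can form subunits with reduced activity. But weak assembly and leaky initiation both predict modest output, so meeting my expectation does not favour either. Both would repeat across triplicates, and a lag would be ambiguous because transcription and fluorophore maturation also take time.

I cannot tell how much of the 8% is leakage, and so I am sure the claim is not yet justified. I will run the orthogonal reporter alongside an otherwise identical reaction whose 16S template carries an inactivating decoding-site mutation, preserving the demand on transcription and protein binding. Only a reproducible excess over that reaction will count as evidence of new working subunits.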